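Dear student,

A microscopist tends to assume that overlap which beats chance means association. But two kinds of membrane pit, caveolae and clathrin pits, often sit side by side, so a protein on one can repeatedly appear on the other. Labelling both helps expose the mistake. A neighbour that is reliably present can give a reliably wrong answer, with excellent statistics.

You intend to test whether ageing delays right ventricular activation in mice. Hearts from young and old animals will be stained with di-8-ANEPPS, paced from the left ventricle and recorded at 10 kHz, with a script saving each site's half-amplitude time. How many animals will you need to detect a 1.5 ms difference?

Your target also has a constant companion. Think of the thin right wall as one pit and the underlying septum as the other. Late septal fluorescence would be booked as late wall activation, and if age alters wall thickness or activation order, the error may differ between groups. More mice would only make that false difference more convincing.

With your pacing, right ventricular upstrokes frequently rise fast and then slowly, probably because of the septum. The halfway crossing comes some 2 ms late, which exceeds the effect you seek. Your dye can't label the layers separately, so run a pilot at both ages and save full traces. Map the two-phase upstrokes and retime every site by its derivative peak. As this leaves about 1 ms of error, record unipolar electrograms too, and calculate your group size from the variation between animals in the electrical delay.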